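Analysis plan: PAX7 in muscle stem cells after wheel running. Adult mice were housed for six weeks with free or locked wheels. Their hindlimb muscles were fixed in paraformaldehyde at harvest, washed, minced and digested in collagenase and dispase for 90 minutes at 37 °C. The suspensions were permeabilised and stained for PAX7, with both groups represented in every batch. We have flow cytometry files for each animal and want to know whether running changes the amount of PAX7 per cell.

Compare PAX7 fluorescence between the groups in the usual way, and keep the existing preparation for any further animals.

A 90-minute digestion is a concern when the cells go through it alive. Dissociation then activates the stress kinases p38 and JNK, which promote activation and death, and PAX7 protein falls as well. Live isolations for grafting therefore call for a short digestion with both kinases inhibited. These muscles, however, were fixed before they met the enzymes. Fixed cells cannot mount that response, so inhibitors would have nothing to prevent.

1. Exclude debris and doublets, with group labels concealed.
2. Set the PAX7 gate using a fluorescence-minus-one control, and apply it consistently within each batch.
3. Calculate the median fluorescence of the positive cells for each mouse.
4. Fit the logarithm of those medians against running group and staining batch, treating the mouse as the experimental unit.
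5. Exponentiate the group coefficient and report this ratio with its 95% confidence interval.

Interpret the ratio as an estimate of the difference present in the muscle at harvest.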